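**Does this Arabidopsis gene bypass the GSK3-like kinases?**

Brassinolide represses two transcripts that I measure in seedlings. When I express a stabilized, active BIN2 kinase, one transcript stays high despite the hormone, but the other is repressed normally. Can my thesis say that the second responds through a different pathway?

**Best answer:** So far, you can say only that BIN2 is insufficient. Brassinolide also inhibits relatives such as BIL1 and BIL2, which your construct does not replace. One of them may maintain your second transcript.

Silence each expressed member specifically and measure both transcripts, combining knockdowns if redundancy hides the effect. Test whether depleting the upstream BSU1-family phosphatases weakens the hormone response. If a relative emerges, try rescuing with its active version. Favor another pathway if verified inhibition of all the relevant kinases leaves that transcript unchanged.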